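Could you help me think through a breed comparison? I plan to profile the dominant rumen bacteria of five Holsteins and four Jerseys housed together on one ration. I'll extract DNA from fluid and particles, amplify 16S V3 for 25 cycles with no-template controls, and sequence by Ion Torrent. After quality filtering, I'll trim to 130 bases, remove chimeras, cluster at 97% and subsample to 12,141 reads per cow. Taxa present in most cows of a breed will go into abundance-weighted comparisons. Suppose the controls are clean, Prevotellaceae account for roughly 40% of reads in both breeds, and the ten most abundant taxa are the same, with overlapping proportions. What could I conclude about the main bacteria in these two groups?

The figure to check is 12,141 reads per cow, since the rumen holds thousands of bacterial types and that depth will miss many rare ones. For dominant members, though, it is ample. A family at 40% contributes about 4,900 reads, with a sampling error of roughly half a percentage point. A taxon at 1% gives about 120 reads, and even one at 0.1% gives about 12 and will almost never be missed. What subsampling loses is too scarce to enter your top ten or appreciably move an abundance-weighted comparison.

You could therefore conclude that these Holsteins and Jerseys, housed together on one ration, share the same dominant rumen bacteria in broadly similar proportions, with Prevotellaceae making up about 40% of reads in each. That fits a shared diet and environment supporting a common core community. Show the individual cows' values alongside the breed means, and describe the result as no evident breed difference among the main taxa, since five and four animals can reveal large shifts but leave room for small ones.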